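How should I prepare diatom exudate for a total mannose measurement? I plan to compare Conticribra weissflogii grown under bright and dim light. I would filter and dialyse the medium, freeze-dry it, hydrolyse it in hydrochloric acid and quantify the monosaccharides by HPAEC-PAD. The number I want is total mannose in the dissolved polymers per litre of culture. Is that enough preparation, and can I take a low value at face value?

Best answer: A total obtained by hastily borrowing the cleanup used for mannan enzyme assays could come out too low. That anion-exchange step loses about a fifth of the sulfated mannan and discards other polymers that may contain mannose.

The cleanup has its place when detection depends on Polaribacter enzymes. Going by anecdotal evidence, they can be inactive on unpurified C. weissflogii medium even though they digest the pure glycan, so a blank digest there needn't mean that mannan is absent. You are cleaving the polymers with acid, however. No enzyme has to work in your sample, so that concern doesn't apply and the usual procedure is right.

1. Filter a recorded volume from each replicate culture gently, to avoid breaking cells. Take uninoculated medium through the whole procedure as a blank.
2. Dialyse against pure water to remove sea salts, which disturb the chromatography. Note the membrane cutoff, since it defines which polymers you count.
3. Freeze-dry the retained material and redissolve it in a known small volume.
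4. Hydrolyse an aliquot in a sealed ampoule, for example in 1 M HCl at 100 °C for 24 hours. Treat monosaccharide standards identically to allow for sugar degraded by the acid.
5. Evaporate the acid, redissolve the residue in water and dilute it into the calibration range.
6. Run HPAEC-PAD with conditions that resolve mannose from xylose, as the two can elute close together.
7. Read the concentration from the standard curve, subtract the blank, and correct for all concentration and dilution steps. Divide by cell density as well if the cultures grow differently.

Report the result as total polymer-bound mannose, because hydrolysis doesn't tell you which glycan it came from. With ordinary blanks and standards in order, a low value means little mannose in those polymers. Go ahead as planned, without an enrichment column.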